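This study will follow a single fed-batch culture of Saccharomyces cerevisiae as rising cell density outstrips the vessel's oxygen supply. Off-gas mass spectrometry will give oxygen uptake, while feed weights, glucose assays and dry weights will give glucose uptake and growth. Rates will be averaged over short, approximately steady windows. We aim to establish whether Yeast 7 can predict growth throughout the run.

Growth will be maximized in each window with both uptakes fixed and r_1117 bounded at (0, 0). Uptake constraints alone leave a loop through this unsupported mitochondrial aspartate transporter free to exaggerate growth late in the run, when glucose-to-oxygen ratios are high. We will plot residuals against that ratio for the original and edited models. Should late windows remain overpredicted, we will minimize summed absolute flux at optimal growth in the worst one, inspect surviving loops and block unsupported reactions individually. ATP maintenance will be fitted only after this check.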